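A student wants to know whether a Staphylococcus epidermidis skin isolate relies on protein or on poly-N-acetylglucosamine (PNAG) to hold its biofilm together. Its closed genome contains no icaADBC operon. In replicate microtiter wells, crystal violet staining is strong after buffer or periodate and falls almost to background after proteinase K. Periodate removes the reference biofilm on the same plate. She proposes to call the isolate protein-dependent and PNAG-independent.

Stain tracks attached biomass, so blank-corrected treated/control is the fraction remaining, and removal is 100 × (1 − treated/control). Detachment requires breaking something structural. Periodate can oxidize PNAG without severing it, which probably explains why some PNAG-dependent biofilms survive it, even protease-sensitive ones. Labs differ in seeing this, so check possible producers by running dispersin B, which cleaves PNAG, beside periodate.

That ambiguity requires PNAG to be present. This isolate lacks the operon needed to make it, so periodate has none to miss. Her reading follows directly: the biofilm is protein-dependent and PNAG-independent.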